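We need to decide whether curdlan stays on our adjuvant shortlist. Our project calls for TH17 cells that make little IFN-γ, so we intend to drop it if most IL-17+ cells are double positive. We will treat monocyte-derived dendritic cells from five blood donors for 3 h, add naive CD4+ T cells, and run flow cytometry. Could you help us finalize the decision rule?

Your schedule would fail curdlan by itself. Expect about 75% double positives with 3 h priming, which supplies insufficient active TGF-β, but about 20% with 48 h.

Prime for 48 h, retain 3 h controls, and culture at 1:1 for five days. Give some control wells 20 ng/ml active TGF-β1 to confirm reversal before counting their IFN-γ against curdlan. Neither timing is proven to reflect the body better, so write the duration into your rule. Score the 48 h arm, and do not drop curdlan on the 3 h result alone.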